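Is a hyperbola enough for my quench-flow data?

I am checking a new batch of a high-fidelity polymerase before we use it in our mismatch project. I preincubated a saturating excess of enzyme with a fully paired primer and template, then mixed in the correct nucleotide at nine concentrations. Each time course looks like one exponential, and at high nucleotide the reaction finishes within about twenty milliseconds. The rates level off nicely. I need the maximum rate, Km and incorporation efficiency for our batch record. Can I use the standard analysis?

Yes, the standard analysis suits this experiment.

Extra work is needed when someone studies a slow reaction, such as extension from a mispair, and assumes that the rate midpoint must be a binding constant because nucleotide leaves much faster than it reacts. That midpoint can lie well above the net Kd, possibly through stimulation by a second nucleotide, so affinity needs its own measurement.

You are adding the correct nucleotide to a paired end within milliseconds. In that regime, a high-fidelity enzyme normally incorporates the enclosed nucleotide before it can escape. Km is not expected to equal Kd, and none of your three quantities depends on their being equal. Go ahead like this.

1. Convert each lane to the fraction extended by dividing the product signal by the sum of product and remaining primer, after subtracting background.

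2. Fit each time course to P = A(1 − exp(−kobs × t)), where A is the amplitude. Make sure that the fastest reactions have points on the rise, since plateau points cannot define a rate.

3. Fit the rates to kobs = kpol[N]/(Km + [N]), with [N] as the nucleotide concentration. Use nonlinear regression, weighted by the uncertainties in the rates.

4. Inspect the residuals, and check that you have concentrations on both sides of Km. The plateau determines kpol, your maximum rate.

5. Divide kpol by Km to obtain the efficiency. This is the initial slope of the curve, so the low concentrations matter most for its precision.

6. Enter all three values with their errors, together with the temperature, buffer, free magnesium and DNA substrate. Compare them with earlier batches assayed under the same conditions.

If your software automatically labels the midpoint Kd, just rename it Km. You do not need a fluorescent enzyme, a blocked primer or a more elaborate model to complete this record.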